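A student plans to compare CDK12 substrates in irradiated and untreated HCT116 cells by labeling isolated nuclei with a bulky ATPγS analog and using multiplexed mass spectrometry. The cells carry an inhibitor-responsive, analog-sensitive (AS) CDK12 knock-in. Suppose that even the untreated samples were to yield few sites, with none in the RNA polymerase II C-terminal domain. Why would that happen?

Question 1. Why is a known substrate missing?

Endogenous CDK12-AS labels weakly in HCT116 nuclei, even though inhibition works, so real substrates go undetected. Perhaps the enzyme is scarce, or its sites already carry phosphate, but neither idea has been tested.

Question 2. Which change matters most?

Express extra Flag-tagged CDK12-AS in the knock-in before dividing the cells between treatments. In untreated cells, this yields around four times the candidate sites and makes the polymerase domain detectable. Show by immunoblot that expression has risen, and by mass spectrometry of a Flag purification that cyclin K is bound. Retain sites common to two biological replicates, subtracting any from analog-treated wild-type nuclei or from overexpressing nuclei given plain ATP.

Question 3. Which candidates deserve follow-up?

Those filters cannot exclude off-target labeling by the added kinase. Return to cells with normal CDK12 levels and measure phosphorylation after inhibition, also using THZ531 to cover compensation by CDK13. A minority of sites will decline, and the remainder stay undecided. A decline can be indirect or due to CDK13, so take the important responders forward to tests with purified CDK12.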